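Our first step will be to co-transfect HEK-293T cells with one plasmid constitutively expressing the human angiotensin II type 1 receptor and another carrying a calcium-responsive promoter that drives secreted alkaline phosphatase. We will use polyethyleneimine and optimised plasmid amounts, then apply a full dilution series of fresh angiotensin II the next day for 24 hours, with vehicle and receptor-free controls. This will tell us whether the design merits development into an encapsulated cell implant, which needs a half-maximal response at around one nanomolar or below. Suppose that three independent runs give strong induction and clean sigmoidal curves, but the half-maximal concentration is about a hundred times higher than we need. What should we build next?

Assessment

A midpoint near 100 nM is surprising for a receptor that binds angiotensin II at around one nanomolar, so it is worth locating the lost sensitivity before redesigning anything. The loss could lie in the receptor's coupling to the promoter, or in how the genes are carried. Your measurement sums over cells with very unequal plasmid loads, however carefully the total was tuned, and three runs would simply reproduce any resulting bias. The cells you eventually encapsulate will need permanent expression, so have you yet measured the format that matters?

You have not, although that alone gives no reason to expect an improvement. The grounds for optimism are empirical and could not be read off your curves: a sensor of this kind can become around a hundred times more sensitive once its receptor is integrated, even without cloning. Why is uncertain, and there is little evidence on how widely it holds.

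Your next construct should therefore be the same receptor in a selectable Sleeping Beauty transposon. Select a pool, transfect the unchanged reporter, and test 1 pM to 10 µM for 24 hours, keeping the original co-transfection as a comparator. I am moderately hopeful of a midpoint near your target, but let that curve decide whether further engineering is needed.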